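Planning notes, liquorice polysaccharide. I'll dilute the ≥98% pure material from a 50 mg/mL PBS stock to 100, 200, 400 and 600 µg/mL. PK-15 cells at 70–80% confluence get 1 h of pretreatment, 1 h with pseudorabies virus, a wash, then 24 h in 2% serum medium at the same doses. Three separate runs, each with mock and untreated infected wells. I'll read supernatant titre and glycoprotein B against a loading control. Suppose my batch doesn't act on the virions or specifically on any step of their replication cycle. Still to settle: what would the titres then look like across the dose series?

With direct and replication-specific effects excluded, titres could fall only if the additions changed the medium, harmed the cells or interfered with the assay.

The physical changes are small. The top dose is a roughly 83-fold dilution of stock, so PBS replaces just 1.2% of the medium. For an assumed molecular mass of 10–100 kDa, 600 µg/mL is roughly 6–60 µM, which is negligible against about 300 mOsm. A 0.06% solution of this kind should also barely alter viscosity, whereas polymer overlays that restrict virus spread typically use around 0.5–1% or more of a strong thickener. Material carried into the titration will be diluted at least a thousandfold at the dilutions likely to be scored.

Cell injury deserves more thought, because exposure lasts about 26 hours, mostly in low serum, and a loading control can look normal when equal protein is loaded from fewer cells. However, a tenfold fall in titre would require losing roughly 90% of productive capacity, or a smaller impairment compounded over successive rounds of infection. That is unlikely with a purified plant polysaccharide of this type at these doses. Impurities amount to at most 12 µg/mL. Even if all of that were glycyrrhizin, it would be about 15 µM, well below its usual cytotoxic range. Uninfected wells given the top dose, with a viability reading, would check this cheaply.

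The titres should therefore be essentially flat from 100 to 600 µg/mL and match the untreated infected wells, within ordinary titration scatter of roughly two- to threefold. Glycoprotein B relative to the loading control should also be unchanged, and mock wells should be negative. The dosing itself should not produce a convincing downward trend, so a reproducible fall of a log or more with healthy cells would be reason to doubt the supposition that the batch is inactive.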